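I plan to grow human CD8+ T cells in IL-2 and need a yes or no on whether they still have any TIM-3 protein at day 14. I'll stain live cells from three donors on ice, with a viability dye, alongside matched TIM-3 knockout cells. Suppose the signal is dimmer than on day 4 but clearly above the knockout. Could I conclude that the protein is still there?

**Best answer**

Most people would query nonspecific binding with a dim stain, but your knockout accounts for that.

The subtler issue is that a reagent excluded from a compartment undercounts whatever is stored there. That may well happen in your cultures: late effectors retain much of their TIM-3 internally, so surface staining can fade while the cell's total grows.

To mislead you, however, the missing portion would have to affect your claim, as it would if you were ranking the two days or declaring the protein absent. You're asking only whether any exists. Finding more inside could never turn your yes into a no.

Stain as planned. Given that result, you can report that TIM-3 protein is still present on day 14.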